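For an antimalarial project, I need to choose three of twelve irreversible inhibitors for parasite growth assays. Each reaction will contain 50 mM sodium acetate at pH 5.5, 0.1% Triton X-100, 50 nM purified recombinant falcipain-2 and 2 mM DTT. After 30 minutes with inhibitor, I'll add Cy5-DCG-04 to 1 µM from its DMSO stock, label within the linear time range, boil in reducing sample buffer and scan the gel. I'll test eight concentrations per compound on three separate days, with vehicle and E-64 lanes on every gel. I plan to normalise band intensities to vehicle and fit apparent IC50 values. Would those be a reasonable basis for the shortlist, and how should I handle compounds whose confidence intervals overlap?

Apparent IC50 values can rank irreversible inhibitors when every compound gets the same incubation, because they then largely reflect inactivation efficiency. Your conditions are sensible for that. Acidic buffer and DTT keep falcipain-2 active, Triton discourages aggregation artefacts, and labelling in the linear range makes the band a fair measure of surviving enzyme. The probe cannot displace an irreversibly bound inhibitor, and thiol scavenging by DTT should be slow at pH 5.5 for most warheads.

The ranking does depend on inhibitor remaining in excess over enzyme, and that may fail for your best compounds. With 50 nM active enzyme, removing half the signal takes at least 25 nM inhibitor, however fast it reacts. Over 30 minutes, an efficiency of 10⁵ M⁻¹ s⁻¹ would otherwise give an IC50 near 4 nM, and one ten times higher would give 0.4 nM, yet both would read close to 25 nM on your gel. Such rates are plausible for good cysteine protease inhibitors, though I can't tell whether your series reaches them. The floor will be lower if some of your enzyme is inactive.

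This affects what overlapping intervals mean. Well above the floor, they indicate compounds too similar for the assay to separate confidently, and small differences there are unlikely to predict parasite killing. Near the floor, they could conceal large differences, and further replicates would only measure your enzyme concentration more precisely.

Go ahead as planned, fitting log IC50 for each day. If more than three compounds cluster at or below roughly 50 nM, retest just those with about 5 nM enzyme and a five-minute incubation, confirming that the vehicle band is still quantifiable and labelling still linear. Otherwise take the best three, treating overlaps at the cutoff as ties and settling them on solubility, likely permeability and chemical diversity.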